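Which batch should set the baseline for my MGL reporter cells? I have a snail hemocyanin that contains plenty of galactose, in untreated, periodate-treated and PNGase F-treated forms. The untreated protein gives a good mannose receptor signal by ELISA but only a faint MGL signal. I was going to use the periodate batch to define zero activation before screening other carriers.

Periodate destroys only some sugars, sparing residues without vicinal diols, such as 3-substituted galactose. Your intended zero could therefore be your best MGL ligand. On a galactose-rich hemocyanin, expect oxidation to raise weak MGL binding while lowering mannose receptor binding. PNGase F will probably leave MGL binding where it was. Resistant inner sugars may become easier to reach after oxidation, though that is unproven and conditions matter. Check MGL binding across a periodate titration against mock-treated protein, and set your baseline with a nonglycosylated protein.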